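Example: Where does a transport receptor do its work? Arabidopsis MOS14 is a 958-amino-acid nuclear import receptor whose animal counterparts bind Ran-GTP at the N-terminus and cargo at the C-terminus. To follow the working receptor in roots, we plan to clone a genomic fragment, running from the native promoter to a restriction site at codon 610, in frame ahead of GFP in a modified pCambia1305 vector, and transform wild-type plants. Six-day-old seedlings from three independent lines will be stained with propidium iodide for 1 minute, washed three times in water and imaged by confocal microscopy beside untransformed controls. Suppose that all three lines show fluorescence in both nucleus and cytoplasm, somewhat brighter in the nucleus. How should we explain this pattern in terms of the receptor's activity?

The obvious reading is that we are watching the receptor shuttle. An import receptor collects cargo in the cytoplasm and releases it on meeting Ran-GTP in the nucleus, so signal in both compartments fits, and the native promoter and three agreeing lines seem reassuring.

That reading requires a fusion that still works. We might wonder whether GFP obstructs the cargo-binding end, but the construct has a larger problem, because most of that end is missing. Stopping at codon 610 removes 348 of 958 residues, over a third of the protein, from the region expected to hold cargo. The remaining portion may still bind Ran-GTP and nuclear pore proteins, so it could enter the nucleus and accumulate there while carrying nothing. Any free GFP cleaved from an unstable fragment would give a similar picture.

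The controls cannot separate these possibilities. All three lines carry the same truncation, untransformed seedlings only establish the autofluorescence background, and the plants' own MOS14 will keep them healthy whether or not the fusion works.

The pattern therefore cannot be explained as MOS14 transport activity. It shows the location of a truncated, probably nonfunctional fusion or its breakdown product. To follow the working receptor, we should tag the full-length gene, confirm an intact fusion by immunoblot, and image lines in which it rescues a mos14 mutant.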